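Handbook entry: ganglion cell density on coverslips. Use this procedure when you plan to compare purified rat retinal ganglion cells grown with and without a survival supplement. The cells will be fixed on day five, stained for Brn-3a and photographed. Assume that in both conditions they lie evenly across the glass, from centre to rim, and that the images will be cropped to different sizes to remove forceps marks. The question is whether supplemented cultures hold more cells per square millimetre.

1. Keep each crop at its own size. Unequal coverage matters in rat retinal flat mounts, where omitting the sparse periphery raises the mean and calls for comparing a region shared by all mounts. These cultures are uniform, so cropping favours neither condition.
2. Count labelled nuclei with one threshold throughout, so that both conditions are judged alike.
3. Divide each count by its own imaged area, because any portion of an even layer estimates the same density.
4. Average coverslips within each preparation, since preparations are the independent replicates, and compare the conditions on those densities.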